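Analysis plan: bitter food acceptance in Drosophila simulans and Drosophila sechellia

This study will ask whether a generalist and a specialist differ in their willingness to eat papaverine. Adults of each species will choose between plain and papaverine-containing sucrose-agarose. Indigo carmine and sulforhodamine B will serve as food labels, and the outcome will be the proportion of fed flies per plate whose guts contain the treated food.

Averaging over swapped dyes, the standard analysis, assumes that both labels stay visible. In Drosophila sucrose-agarose assays, papaverine food appears to dim indigo carmine over time, which could conceal treated meals. Averaging would only halve that error.

For both species, papaverine food will therefore always carry sulforhodamine B (0.5 mg/mL), and plain food indigo carmine (0.25 mg/mL). Since this confounds dye with food, separate red-versus-blue sucrose plates will estimate each species' dye preference. We will count red and mixed guts as acceptance and compare species alongside those baselines.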